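An analytical chemist expects that whatever goes into a chromatograph comes out in the same run. Some acidic peptide, however, can stay behind until the next injection. Protamine reduces the loss, possibly by pairing with the peptide's charges, so pure standards may lose more than samples containing it. The wider point is that equipment has surfaces, and molecules detained on them can distort a measurement.

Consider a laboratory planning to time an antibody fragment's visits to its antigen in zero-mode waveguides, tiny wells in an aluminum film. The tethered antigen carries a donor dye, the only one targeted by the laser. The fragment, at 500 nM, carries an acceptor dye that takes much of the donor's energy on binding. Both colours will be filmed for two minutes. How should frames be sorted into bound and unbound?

The well could detain the fragment much as the chromatograph detains peptide, but here the straggler would sit inside the detector. An RNA-binding protein stuck in such wells is known to add acceptor light despite donor-only excitation, without dimming the donor. An antibody fragment might too. The customary score, the acceptor's share of all the light, would then invent visits and join separate ones together. The telltale sign is an acceptor signal that wanders while the donor holds level.

No additive is needed to tell these apart, because a real visit also costs the donor light. Correct both channels for background and colour leakage, and remove stretches where the donor blinks off or bleaches. Then score each frame as A × (D − D0)², where A is acceptor brightness, D is donor brightness and D0 is that molecule's median unbound donor brightness. Draw one threshold for each trace, between its near-zero baseline and its clear events. Validate with a nonbinding antigen and 500 nM labeled fragment, which should produce almost no visits.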